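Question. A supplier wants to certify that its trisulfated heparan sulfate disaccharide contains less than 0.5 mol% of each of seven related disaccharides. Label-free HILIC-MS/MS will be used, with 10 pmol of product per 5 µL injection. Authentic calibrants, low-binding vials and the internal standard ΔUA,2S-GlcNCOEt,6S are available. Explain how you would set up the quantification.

Model answer. The assay seeks traces in the presence of a purposely added compound that almost duplicates one of them. Such a compound may be pure enough to serve as a reference and still contribute appreciably at trace level. Because every vial gets the same quantity, the error repeats well and looks like a real finding.

The specification corresponds to 0.05 pmol. Among the seven contaminants, ΔUA,2S-GlcNAc,6S lies one CH₂ from the standard, so it is the likeliest to be overestimated, causing good batches to be rejected.

Its detection floor can be dictated by the standard, probably through an impurity. With a 20 ng/mL spike it may need about 0.25 pmol, five times the specification, although a tenth of that suffices for the others.

I would first inject solvent and replicate standard-only blanks at several concentrations, monitoring every analyte. I would select the lowest spike with precise areas and use it throughout. Next I would fit the analyte-to-standard area ratio against amount, including several levels from 0.025 to 0.25 pmol. The quantification limit is estimated as ten times the ratio's standard deviation in spiked blanks, divided by the slope. Unless replicate low standards confirm a limit below 0.05 pmol, I would try another lot or standard before certifying anything.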